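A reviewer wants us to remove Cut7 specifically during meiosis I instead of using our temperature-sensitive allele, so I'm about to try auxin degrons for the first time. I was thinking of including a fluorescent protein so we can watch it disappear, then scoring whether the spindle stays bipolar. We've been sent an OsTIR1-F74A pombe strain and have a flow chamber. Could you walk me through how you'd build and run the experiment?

I'd tag endogenous Cut7 at its C terminus with a mini-AID-type degron and mNeonGreen, then cross in OsTIR1-F74A, mCherry-atb2 and ideally a pole marker. Both parents must carry the degron allele. Build a version without the fluorescent protein too, in case the larger tag impairs Cut7.

Before adding ligand, compare meiosis I spindle collapse, length, timing and spore viability with untagged cells. A tag alone can make some meiosis I spindles collapse, mimicking depletion, even when growth, mitosis and spore counts look normal. If yours does, try the smaller version and judge depletion against that strain's own collapse rate. Then try 100 nM 5-adamantyl-IAA in vegetative cells, where you should get monopolar spindles. Measure depletion in zygotes separately, going up to 1 µM if needed, and check that the TIR1 promoter stays active without nitrogen.

Mate on SPA overnight, stick zygotes down with soybean lectin, and perfuse nitrogen-free EMM at 25 to 28°C. Take stacks every two minutes, with green less often. Add ligand during late horsetail movement to test assembly, or just after pole separation to test maintenance. Aim for 30 zygotes per condition over three days, including DMSO and ligand-treated cells lacking TIR1. These also distinguish bleaching from degradation.

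Depletion may take longer than metaphase I lasts. If so, add ligand earlier or hold cells in metaphase I by meiotic shutoff of the APC/C activator Slp1. Run DMSO controls first or use fresh tubing, because traces of ligand can carry over.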